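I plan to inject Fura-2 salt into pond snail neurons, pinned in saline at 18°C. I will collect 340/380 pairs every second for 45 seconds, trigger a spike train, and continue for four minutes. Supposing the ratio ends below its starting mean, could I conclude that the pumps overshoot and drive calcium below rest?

Best answer: People usually worry about dye entering organelles, but that is chiefly a problem of ester loading, and you are injecting the salt.

I would look instead at your assumption that the denominator is a faithful yardstick. If it moves differently from what you assume, the quotient misreports the numerator. Immunologists can understate a protein fragment's increased display by dividing by the total of its carrier molecule, because that total rises too, probably through improved fragment supply.

Your yardstick is the 380 signal. Should it fade more slowly than the 340 signal, the ratio will sink and imitate an overshoot. In your neurons this is a suspicion, which an unstimulated recording under identical illumination would test.

Because Fura-2's ratio need not cancel fading, correct it before judging the undershoot. Fit D(t) = a·exp(−bt) to the quiet 45 seconds, with b free to take either sign. Project it forward and multiply the trace by D(0)/D(t). Keep the last frames out of the fit, since calcium may not be at rest there. Believe the undershoot only if it survives varying b within its uncertainty and corrected unstimulated traces stay flat.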